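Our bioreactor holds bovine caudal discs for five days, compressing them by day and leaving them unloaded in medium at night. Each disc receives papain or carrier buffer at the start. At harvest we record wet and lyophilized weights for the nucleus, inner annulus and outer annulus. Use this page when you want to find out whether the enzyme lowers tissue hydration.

1. Randomly reserve discs from every animal and sample them on dissection day. Cultured control outer annulus can swell, making papain discs look dry even at native hydration.
2. Standardize washing, which can add water, and calculate each region's percentage as 100 × (wet − dry)/wet.
3. Compare both cultured groups with the fresh discs, accounting for animal, to see which changed. Only a fall below fresh values supports dehydration.
4. Check buffer against fresh discs in your own setup, since not every lab finds this swelling.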